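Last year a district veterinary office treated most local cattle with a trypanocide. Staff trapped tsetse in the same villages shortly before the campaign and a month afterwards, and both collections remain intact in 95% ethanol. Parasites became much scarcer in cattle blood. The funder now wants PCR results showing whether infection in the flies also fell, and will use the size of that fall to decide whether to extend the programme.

Start by writing down what the assay counts. When both terms are small, observed positivity is approximately

P = I + q × w / f.

Here I is detectable infection. The second term is swallowed DNA: a tissue that retains it for w days reflects w/f meals taken f days apart, each with probability q of containing parasites.

Subtracting one survey from the other gives

Fall in P ≈ fall in I + (fall in q) × w / f.

Treating cattle lowers q directly, so P can fall even if fly infection has not changed. Imagine q dropping by 0.045, with feeding every three days. Abdomens reportedly hold meal DNA for as long as eight days, so whole flies could show a spurious improvement of about 12 percentage points. Heads reportedly clear within a day, which cuts that to about 1.5. Excluding the abdomen is thus the decision that matters most.

Process both collections identically. Record village, species, sex and wing fray. With a new blade for each fly, take the head and attached proboscis, and archive the body. Crush the head after freezing its tube in liquid nitrogen, then column-purify into about 60 µL. Amplify ITS1, verify negatives with tsetse primers and sequence a selection of positives.

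Score T. brucei alongside T. congolense and T. vivax, since it turns up in heads much more frequently than the rarity of gland infections implies. Sodalis is detectable in this extract too, through its chromosomal haemolysin gene.

For each trypanosome, fit a logistic regression on survey period, Sodalis, sex, age and a combined village-and-fly-species factor. Report the period effect as a change in head positivity, which neither captures midgut-only infections nor demonstrates infectiousness. A very small fall could still come from recent meals. The retention times rest on limited evidence, so dissect fresh flies if the funder needs mature infection rates.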